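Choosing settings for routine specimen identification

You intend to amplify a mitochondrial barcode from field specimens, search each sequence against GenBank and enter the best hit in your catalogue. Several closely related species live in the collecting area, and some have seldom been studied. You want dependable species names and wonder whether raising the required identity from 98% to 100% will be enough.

**Problem.** A wrong name can pass at 100%. The 16S barcode of the tick *Ixodes acuminatus* exactly matches a complete mitogenome filed as *I. ricinus*. That case gives no error rate for your group, but it shows that a threshold cannot settle identity.

**Warning signs.** Look for one exact hit whose namesakes are all distant. Look also for local species with no sequence at your marker, since these cannot appear as rival hits.

**Check.** List the plausible species and search for your marker under their current names and synonyms. Collect several independently identified records of each. Add your query and its best hit, trim everything to the amplicon, align, and infer a maximum-likelihood tree with bootstraps. Inspect the position of the hit as well as the query.

**Action.** If a reference sits outside its species, try excluding it while it is verified, and test the edited database with known specimens it does not contain. Catalogue the name when both sequences join that species and the alternatives are covered. Otherwise, retain the specimen under a provisional name until morphology and a second marker agree.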